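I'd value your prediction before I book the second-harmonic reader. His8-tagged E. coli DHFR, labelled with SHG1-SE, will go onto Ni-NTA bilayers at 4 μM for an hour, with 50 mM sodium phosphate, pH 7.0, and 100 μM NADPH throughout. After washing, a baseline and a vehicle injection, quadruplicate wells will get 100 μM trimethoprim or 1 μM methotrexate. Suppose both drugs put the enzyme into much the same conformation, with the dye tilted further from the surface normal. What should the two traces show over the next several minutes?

The signal comes from oriented dyes on the tethered enzyme. With the usual p-polarised readout, tilting them further from the surface normal reduces the intensity. Similar conformations should therefore give similar decreases, provided both drugs fill the sites and nothing else changes the surface.

The hundredfold dose difference would matter if methotrexate ran short. Both drugs bind the NADPH complex with nanomolar or tighter affinity. A small well holds roughly a picomole of tethered enzyme or less, whereas 20–50 μL of 1 μM methotrexate supplies 20–50 pmol. The 4 μM loading solution could consume that, but about a quarter would have to survive washing. Both drugs should saturate, at a rate largely set by mixing and transport to the surface.

The supporting components could also disturb the tether or the optics. Phosphate at pH 7.0 is compatible with Ni-NTA and screens surface charge, and neither drug is a strong enough chelator at these doses to strip nickel or displace His8. NADPH absorbs mainly at 340 nm, with little absorption at the usual harmonic near 400 nm, and is present throughout. SHG1-SE modifies amines, but DHFR has few lysines and the central drug-binding contacts do not depend on them. Solvent and injection effects should appear in a matched vehicle trace.

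Finally, trimethoprim is partly cationic and could associate with the bilayer, altering its background signal. Its modest lipophilicity and the buffer's ionic strength make a contribution rivalling the dye response unlikely at 100 μM.

Both traces should therefore stay near baseline after vehicle, fall within seconds to roughly a minute of drug addition, and settle at similar lower plateaus for the remaining minutes. Methotrexate may arrive slightly more slowly, but the higher trimethoprim concentration should not produce a correspondingly larger drop. The actual percentage depends on the starting dye angles and how far they move.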